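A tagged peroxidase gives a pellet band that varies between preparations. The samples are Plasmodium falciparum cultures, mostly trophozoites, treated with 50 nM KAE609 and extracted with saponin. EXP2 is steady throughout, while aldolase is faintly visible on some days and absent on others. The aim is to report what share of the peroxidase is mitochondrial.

**Likely cause.** Cytosol is probably being released incompletely. Even the aldolase-free preparations may hold cytosolic peroxidase, since proteins differ in how easily they exit. Neither selecting those lanes nor subtracting residual aldolase solves this.

**First checks.** Resolve the aldolase carryover before changing the dose. Rings can keep their cytosol, so synchronize to 30–34 h, and use normal-sodium medium. Test that the saponin lot removes aldolase from drug-treated cells only.

**Main fix.** Move to 1 µM KAE609 for 2 h, keeping vehicle and 100 nM for comparison. An enzyme that only partly leaves at 100 nM can leave entirely at 1 µM. Add saponin to 0.05% without a washout, wash twice with PBS, solubilize in 2% SDS and run equal parasite equivalents. Express peroxidase/EXP2 at 1 µM as a fraction of the vehicle ratio.

**Verification.** This dose is a starting point drawn from one enzyme's isoforms, so extend the series if the fraction has not leveled off. Confirm that a soluble matrix marker remains, and establish the mitochondrial location by imaging.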